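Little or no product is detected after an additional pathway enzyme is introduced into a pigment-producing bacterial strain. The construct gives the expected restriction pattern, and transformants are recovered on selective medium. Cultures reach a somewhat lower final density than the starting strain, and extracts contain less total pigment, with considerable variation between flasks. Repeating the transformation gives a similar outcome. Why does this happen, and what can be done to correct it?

Most likely, expressing the enzyme burdens the cells, so low producers take over, explaining the variable flasks. Use a weaker promoter or lower-copy vector, keep starters repressed, and induce late at 20 to 25 °C.

Alternatively, the new plasmid may displace a resident pathway plasmid, so check that origins are compatible and select for both. The enzyme could also make a toxic or unstable product, which calls for earlier harvesting and gentle extraction in dim light.

Compare empty vector, active enzyme and a catalytically dead version, using several fresh colonies each. Pigment loss with empty vector implicates the backbone, with both enzymes suggests burden, and with only active enzyme suggests its chemistry. Plate the final cultures and sequence plasmids from pale colonies alongside the original construct. If instability persists, integrate the pathway chromosomally.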